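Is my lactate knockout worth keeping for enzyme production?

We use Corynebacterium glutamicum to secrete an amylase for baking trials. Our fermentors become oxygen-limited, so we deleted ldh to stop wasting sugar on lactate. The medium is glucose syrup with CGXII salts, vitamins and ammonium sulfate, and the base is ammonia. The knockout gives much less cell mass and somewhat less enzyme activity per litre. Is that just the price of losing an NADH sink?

It may be partly the price of your medium, which lists no urea. In urea-free CGXII, a Δldh strain can lose about half its growth and regain nearly all of it when urea is supplied. Your base pump is also a nitrogen feed, and it slows when acid production falls. Urea additionally provides CO2, which may help cells reoxidise NADH by making succinate, so an ammonium assay alone cannot settle this.

First divide activity per litre by dry biomass per litre at one common time. If the knockout leads and its total activity is useful, keep it shortlisted.

Then set up replicates of both strains with and without 5 g/L filter-sterilised urea. Retain the ammonium sulfate, hold stirring, air and volume constant, and be prepared to correct an early pH rise with acid. Track growth, glucose, ammonia delivery and by-products. If growth returns, compare both strains in urea-containing fed-batch on enzyme titre, yield and volumetric productivity.

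This advice rests on limited evidence from small-molecule production, with no proven mechanism. Secretion may respond differently, so also test several aeration levels.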